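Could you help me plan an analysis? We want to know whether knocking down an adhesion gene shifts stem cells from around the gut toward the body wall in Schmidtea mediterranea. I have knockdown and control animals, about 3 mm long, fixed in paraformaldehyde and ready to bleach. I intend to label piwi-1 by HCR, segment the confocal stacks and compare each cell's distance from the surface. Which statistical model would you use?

Settle the staining first. Missed deep cells would push your distances toward the surface, and no model can locate cells that were never detected.

After bleaching, give both groups DEEP-Clear S1 for 30 minutes at 37°C, then wash in 5× SSC with 0.1% Triton X-100. This improves interior labeling and cell brightness together. The customary proteinase K mainly improves penetration and adds nothing to S1.

Prehybridize for 30 minutes and hybridize with 10 nM probes for two hours at 37°C. Do four 30-minute probe washes at about 23°C, which roughly triples signal over warm washes. Amplify overnight at room temperature with 60 nM of each hairpin, wash, post-fix, quench and wash again. Mount in ProLong Glass, because Scale S4 would extinguish the fluorescence.

Cooler washes are less stringent, so include irradiated and no-probe animals. Brightness does not establish counting accuracy, so plot intensity against depth at fixed settings and hand-count deep planes in both groups.

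Then calculate a median distance per worm and compare groups with animals as your replicates.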